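Optical density is meant to track bacterial growth through cloudiness. In brown wood extract, however, bacteria can lighten the liquid as they multiply, so a growing culture may read flat, or even below a sterile blank.

Fluorescence likewise tracks crosslinking in gels of silk and tissue matrix. But the matrix's own glow drops when the crosslinking reagents arrive, possibly through oxidation, and the reaction reads low. Both instruments add a shrinking background to a growing signal.

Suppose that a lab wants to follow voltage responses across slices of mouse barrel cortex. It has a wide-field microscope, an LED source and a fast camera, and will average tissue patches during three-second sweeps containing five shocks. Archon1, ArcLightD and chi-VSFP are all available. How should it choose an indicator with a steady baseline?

A patch of cortex is also a mixture, with natural fluorescence in place of the brown liquid or glowing matrix. Where the indicator is weakly excited, that background probably accounts for much of the fading, and later responses could seem smaller than they are.

Published photostability would favour Archon1, but it comes from laser-lit single cells and doesn't predict drift here. Though evidence is thin, expect Archon1 to be dimmest and lose 4 to 5% per sweep, against roughly 2% for ArcLightD and 1% for chi-VSFP. Compare candidates using unstimulated three-second sweeps, recording brightness and percentage loss before filtering. Image unlabelled slices through each filter set, and judge response size separately, since Archon1 may still win there.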